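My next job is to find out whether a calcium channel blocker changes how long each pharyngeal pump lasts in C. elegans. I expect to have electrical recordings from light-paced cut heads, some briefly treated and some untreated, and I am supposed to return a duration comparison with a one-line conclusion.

A quick "no change" from E-to-R could overlook longer contractions. That can happen with nemadipine-A in briefly treated, paced wild-type heads, although video of intact worms shows lengthening. Limited evidence favors measuring to the later r spike, when the terminal bulb repolarizes. Labs get different results, so I'll check my traces by scoring E-to-R and E-to-r blind on the same pumps, leaving unclear r spikes blank. If r is mostly unreadable, I'll film the grinder. If either interval changes, I'll report it. If neither does, I'll try a stronger or longer treatment.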